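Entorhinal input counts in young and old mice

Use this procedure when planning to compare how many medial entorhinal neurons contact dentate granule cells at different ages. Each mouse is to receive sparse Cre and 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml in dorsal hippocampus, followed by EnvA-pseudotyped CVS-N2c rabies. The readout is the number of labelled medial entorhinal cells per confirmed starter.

Cre-independent labelling in this preparation lies near the injection site, and the medial entorhinal cortex stays free of it. Up to about 20 local cells per brain can be labelled without clear helper-tag staining. A count of hippocampal inputs would therefore need testing by subtracting the highest count from matched no-Cre mice. This procedure counts only entorhinal inputs, so the ordinary analysis applies.

1. Use the same virus lots, doses and survival time for both ages. Labelling rises with time after rabies injection, so unequal intervals could mimic an age effect.
2. Identify starters by rabies label together with the helper tag. Local background cells lack clear tag staining, so they do not enter this denominator.
3. Stain the entorhinal sections for the tag as well. Some AAV serotypes infect through axons and could create starters there.
4. Count all rabies-positive, tag-negative medial entorhinal cells. Subtracting a hippocampal background figure would only discard real signal.
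5. Divide by each animal's starter count, and compare the ages using these uncorrected values.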